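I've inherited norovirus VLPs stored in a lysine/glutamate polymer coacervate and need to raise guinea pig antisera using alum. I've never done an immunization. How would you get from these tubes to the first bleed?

First free the VLPs from the polymers. Left in, they may lower the antibody response even to intact particles, possibly by masking epitopes or competing for alum. That isn't certain for norovirus, but removal is a sensible precaution, and the test bleed will show whether you're getting a response. Contact your animal facility now, since you'll need ethical approval and trained help with injections and bleeds.

1. Trial one tube, adding buffered NaCl at about pH 6.5 until it clears, often at 0.5 to 1 M. Go higher if droplets remain under the microscope. Avoid alkaline buffers, which disassemble norovirus VLPs.
2. Run size exclusion in that salt, collect the early VLP peak, and exchange into histidine-buffered saline. Simply diluting lets the coacervate reform.
3. Quantify VP1 on a gel against BSA, confirm particles by EM, and check endotoxin. Prepare doses aseptically.
4. Mix 25 to 50 µg VLP with Alhydrogel containing about 0.25 mg aluminium in 0.2 to 0.4 mL per dose, for an hour. Spin a sample to confirm binding, and never freeze the mixture.
5. Prebleed two or three acclimatized Hartley guinea pigs, inject subcutaneously, and boost on days 21 and 42.
6. Take the first test bleed around day 31, about 0.3 mL from the saphenous vein. Clot, spin and titrate against the prebleed by ELISA on polymer-free VLPs.

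Reserve about 0.6 mg of purified VLP for doses and plates. If recovery or particle quality is poor, get fresh VLPs before starting.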